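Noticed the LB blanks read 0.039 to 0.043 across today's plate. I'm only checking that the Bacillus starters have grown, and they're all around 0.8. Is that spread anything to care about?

No, a spread of 0.004 is normal variation between wells and is only about 0.5% of your culture readings. Your starters have clearly grown, to about 0.76 after subtracting the blank, so go ahead and use them.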